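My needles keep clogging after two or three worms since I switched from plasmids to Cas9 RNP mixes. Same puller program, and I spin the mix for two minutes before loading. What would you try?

Cas9 aggregates are the likeliest culprit, and two minutes won't clear them. Spin at top speed, at least 13,000 g, for 10 to 15 minutes, move the upper portion to a fresh tube and load from that.

If it still clogs, check the recipe, because Cas9 precipitates when concentrated or in low salt. About 0.25 µg/µl final is plenty. Combine it with a slight molar excess of guide for 10 to 15 minutes at 37°C before adding water or DNA. If the mix clouds, remake it with about 150 mM KCl. Keep double-stranded donor near 25 ng/µl and free of cleanup beads.

To find where the trouble lies, pulse a fresh needle into oil twenty times. If it blocks without touching a worm, it's the mix, and leaving out the donor will show whether that contributes. If it only blocks after injections, material is sticking to the tip. Break it slightly wider against a coverslip edge, keep a little back pressure and hit clear after every animal. Letting worms crawl on an unseeded plate first also keeps bacteria off it.

Load three needles at a time so that a clog doesn't end the session. I'd only pull a shorter taper if all this fails.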